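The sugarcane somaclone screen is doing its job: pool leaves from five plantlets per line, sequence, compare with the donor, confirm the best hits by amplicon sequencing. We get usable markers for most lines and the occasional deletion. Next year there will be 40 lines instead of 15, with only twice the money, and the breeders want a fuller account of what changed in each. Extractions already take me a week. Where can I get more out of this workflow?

I would put the extra money into one well-characterized donor and cheaper processing per line, while protecting read depth. You will have 75% of the present budget per line, and in sugarcane a change on one of ten or so copies gives only about 10% of reads, or 2% if just one of your five plantlets carries it.

Start with the extractions. Put equal leaf punches from the five plantlets into one well, dry them, bead mill, and use a 96-well magnetic bead or CTAB protocol. Forty lines in duplicate plus donors and blanks fit on one plate and should take a day or two. Keep tissue from each plantlet separately for follow-up.

Sequence each donor deeply once, with two independent libraries, and call all its lines together. Point variants recurring in independently derived lines are mostly donor alleles or artefacts, so this cheaply removes false hits. Get quotes for a single batch with reduced-volume libraries, and downsample this year's reads to see where confirmed hits start disappearing.

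For the fuller account, get more from the reads you already buy. Compare depth with the donor in windows of about 1 Mb, alongside allele ratios, to find segment and chromosome gains or losses. Annotate coding changes against the polyploid R570 assembly, and look for new transposon insertions if you have deep whole-genome data. Try this on the existing 15 lines, using your confirmed deletions as positive controls.

Your pools may also be hiding deletions, because plantlets of one line can be chimeric or carry different ones. Check by sequencing plantlets individually from two or three lines. Compare each with the donor, keeping runs of shifted depth or allele ratios even if only one plantlet shows them. If this reveals more, do the same for the breeders' favourites.

Then multiplex the confirmation amplicons and run barcoded individual plantlets from the lines the breeders favour. Require point markers to appear in every plantlet. For deletions, test a few dozen plants to see how widely each is shared, and both roots and leaves from a few to check for chimerism.

If the budget still falls short, survey all 40 at low coverage for large changes and sequence the best ten or so field performers deeply. Exome capture is the better alternative if gene mutations matter most. Either way, give the breeders a page per line that also states what the screen could have missed.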